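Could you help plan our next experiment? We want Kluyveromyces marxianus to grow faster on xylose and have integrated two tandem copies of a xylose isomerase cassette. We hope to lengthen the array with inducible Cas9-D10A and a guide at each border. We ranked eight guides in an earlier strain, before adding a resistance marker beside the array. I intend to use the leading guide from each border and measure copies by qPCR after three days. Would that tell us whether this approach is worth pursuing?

A flat result from that pair could make you abandon an array that would expand well with other guides. Two strong nicks can be less than additive or fail completely. Your old ranking could also mislead you, since the marker may have moved a target farther from the repeats. Plan around one strong nick and one milder nick.

1. Finalize the construct, preferably with a replication origin that works in your yeast inside the repeated unit.
2. Rank the guides again by solo expansion in that strain. Do not substitute software scores.
3. Choose a strong guide at one border. At the other, choose one with roughly a third to half of its rate, and a weak one for a second pair. Guides that are almost inactive alone can multiply a strong partner's effect, so keep any that the marker seems to have spoiled.
4. Set up the pairs, every constituent guide alone and a no-guide control. Include your two strongest together, because the case against that design rests on few pairs in Saccharomyces cerevisiae and may not transfer.
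5. Induce three or more cultures per condition for about three days, taking initial and final qPCR samples. Add up log2(final density / initial density) across passages to count generations, then divide copies gained by that total.
6. Calculate synergy as pair rate / (left solo rate + right solo rate). Values above one suggest cooperation. Test the interaction with a two-way ANOVA, using the presence of each guide as the factors, and correct for multiple comparisons.
7. Advance the pair with the largest absolute gain, since very small solo rates exaggerate synergy. If copies plateau, try a weaker guide at one border.
8. Verify tandem repeats by long-read sequencing, then choose clones by growth on xylose. The clone with the most copies may not perform best.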